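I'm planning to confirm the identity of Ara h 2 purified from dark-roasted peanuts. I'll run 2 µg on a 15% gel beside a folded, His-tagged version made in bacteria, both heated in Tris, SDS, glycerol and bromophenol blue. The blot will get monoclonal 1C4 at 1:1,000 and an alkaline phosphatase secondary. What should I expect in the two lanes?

You are asking a reagent that recognises a single site to report on two versions of a molecule. Whenever that site is missing or unavailable in one version, the test reports only the other, and its success there makes the whole result look sound. Microbiologists meet this in Mycoplasma bovirhinis, where PCR primers designed from the reference strain amplify one version of a gene and skip a second. The sequence reads as normal even when the skipped copy carries a mutation associated with poor antibiotic susceptibility.

Your bacterial protein is the reference version, and your buffer contains no reductant. Expect a recombinant band beside a peanut lane that may be completely blank, tempting you to think that you purified the wrong protein.

1C4 detects folded recombinant Ara h 2 with or without reduction, but can miss the roasted-peanut protein unless it is reduced. Nobody knows why, and it means that your control cannot validate these conditions. Add DTT to 300 mM in your 4× buffer, mix one volume with three of sample, and heat for 10 minutes at 95 °C. Stain a duplicate gel with Coomassie to confirm loading. You should then see two natural isoform bands near 16–18 kDa, with the tagged protein slightly above them.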